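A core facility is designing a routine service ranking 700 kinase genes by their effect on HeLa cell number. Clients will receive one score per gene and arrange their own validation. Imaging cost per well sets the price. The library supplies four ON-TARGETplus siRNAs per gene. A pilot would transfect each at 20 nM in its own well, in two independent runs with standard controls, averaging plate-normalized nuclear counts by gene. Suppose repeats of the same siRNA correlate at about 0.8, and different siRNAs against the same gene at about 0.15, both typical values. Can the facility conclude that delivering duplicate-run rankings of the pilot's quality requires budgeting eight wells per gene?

Your two correlations show what the eight wells buy. Taking the variance of a single well as one, about 0.15 is shared by siRNAs against the same gene, 0.65 is reproducible but specific to the siRNA, and 0.20 is run noise. The large middle term probably reflects mostly seed-driven off-target effects, along with differences in knockdown. Repeating an siRNA does nothing to reduce it.

Averaging four siRNAs over two runs leaves an error variance of 0.65/4 plus 0.20/8, or about 0.19, against a gene signal of 0.15. Your pilot scores would therefore correlate with the underlying gene effect at about 0.67. Running each siRNA only once gives about 0.64, so nearly all the benefit comes from having four sequences.

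Those sequences need not occupy separate wells. Separate wells reveal whether siRNAs agree, but your clients receive only one score and do their own validation. You could pool the four at 20 nM total and run the pool twice, using two wells per gene. If a pool behaves like the average of its members, its error variance is 0.65/4 plus 0.20/2, giving a correlation of about 0.60 at a quarter of the imaging cost.

That averaging is an assumption, and it could err either way. Lowering each siRNA to 5 nM tends to weaken its off-target effects, while the more potent members often preserve knockdown, which could close the gap or put pools ahead, though labs comparing the two formats have had mixed results. Alternatively, one toxic sequence could dominate a pool. A pilot containing only individual siRNAs cannot distinguish these outcomes, however cleanly it runs.

So you cannot conclude that eight wells are required, and doing so carries a real risk of pricing the service up to fourfold too high. Add duplicate pooled wells to the pilot, and compare how well both formats recover kinases known to affect HeLa cell number before fixing the budget.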